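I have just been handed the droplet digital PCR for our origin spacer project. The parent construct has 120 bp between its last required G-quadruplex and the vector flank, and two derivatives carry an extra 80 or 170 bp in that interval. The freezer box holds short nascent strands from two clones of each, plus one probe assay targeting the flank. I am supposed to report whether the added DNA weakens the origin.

Droplets will count accurately, but these insertions push the shared target away from the initiation peak. That alone might halve the signal and mimic weakening. I need equal distances, so I will centre assays 330 bp downstream of the quadruplex, which is 210, 130 and 40 bp into the flank for the parent and the two derivatives. I will calibrate each on matching genomic DNA and normalise per copy to a strong endogenous origin. The expected size is poorly established, so I will also run every assay on every construct and see whether the distance profiles overlap.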